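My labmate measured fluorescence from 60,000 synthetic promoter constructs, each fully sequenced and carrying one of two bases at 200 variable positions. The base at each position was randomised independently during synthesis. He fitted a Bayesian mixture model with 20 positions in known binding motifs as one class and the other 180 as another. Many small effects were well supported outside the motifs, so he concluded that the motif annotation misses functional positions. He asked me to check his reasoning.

His reading is sound. Mixture models can shift effects out of a complete annotation when outside variants are correlated with the causal ones inside, as happens with linked SNPs in livestock. Such data require simulations on the actual genotypes before the split is interpreted.

His positions were randomised independently, with far more constructs than positions, so an outside base cannot stand in for a motif base. That calibration is unnecessary here. After ordinary convergence checks, he should report the outside positions with their effect estimates and inclusion probabilities.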